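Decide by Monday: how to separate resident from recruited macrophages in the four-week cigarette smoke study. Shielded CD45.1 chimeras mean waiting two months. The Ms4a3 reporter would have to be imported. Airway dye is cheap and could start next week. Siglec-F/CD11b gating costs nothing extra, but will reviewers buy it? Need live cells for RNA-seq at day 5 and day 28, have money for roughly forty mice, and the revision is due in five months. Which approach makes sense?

I'll use airway dye, backed by Siglec-F/CD11b staining, provided it passes a short pilot. It gives live cells and leaves time for sequencing. Gating alone is unlikely to satisfy reviewers, because smoke shifts both markers on residents and recruited cells gain Siglec-F over time.

1. I'll pilot eight mice next week, giving PKH26-PCL by oropharyngeal aspiration, starting around 10 µM in 50 µL. Two will check initial labeling, aiming for about 80% or better, since missed residents will look recruited. Four labeled mice will get five days of smoke or air, and two undyed mice will get smoke, because its autofluorescence could swamp the signal.

2. The other 32 give me six air and ten smoke mice per time point, labeled about a week before exposure so free dye can clear. One smoke mouse each time stays undyed for gating. Recruited cells may be scarce, so I'll book low-input libraries and pool pairs if necessary, keeping at least four replicates.

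3. I'll sort live CD45+ Ly6G-negative CD64+ macrophages into dye-bright and dye-negative fractions, straight into lysis buffer, leaving out the intermediate cells. Using lavage avoids mistaking unlabeled interstitial macrophages for recruits. Both time points go into one library batch.

4. Day 28 is the weak point, because division dilutes dye and recruits can eat labeled cells. I'll monitor retention in air controls, look for dye in neutrophils, monocytes and dendritic cells, and state that limitation in the manuscript. Dendritic cells can acquire dye transiently during allergen challenge while the other two stay clean. Smoke may differ, so I'll check them in the pilot and at both harvests.

That puts the last harvest around week nine and data in month four.

Shielded chimeras are better if the reviewers explicitly demanded proof of origin, but reconstitution, exposure and sequencing would use nearly all five months. Ms4a3 only makes sense if someone nearby has mice ready to use. I'll reread the reviews and run the plan past the editor before Monday.

If the pilot fails, I'll put the remaining mice into hashtagged single-cell RNA-seq with barcoded Siglec-F and CD11b antibodies, budget permitting, and describe origin as inferred.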